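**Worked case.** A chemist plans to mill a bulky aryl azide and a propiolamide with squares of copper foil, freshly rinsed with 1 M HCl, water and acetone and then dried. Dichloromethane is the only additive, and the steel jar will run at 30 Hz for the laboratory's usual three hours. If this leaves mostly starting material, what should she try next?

Dirty copper is the obvious suspect, but the fresh rinses make it unlikely. More telling is that a difficult case is being given only the customary time. Under such a rule, anything slow resembles something inert. Bacteria stressed by their own fatty acid production, for example, may miss an overnight colony count yet appear days later, probably after recovering from injury.

The unreacted material may likewise be product still to come, and abandoning foil would then be premature.

On copper mesh, limited evidence shows that short, additive-free runs can badly understate the yield. Sodium ascorbate helps even though the copper is a metal already, perhaps by freeing Cu(I) from surface oxides. Whether foil behaves alike needs testing. She should prepare two jars, add one equivalent of ascorbate to one, and follow both by NMR against an internal standard at three, six and eight hours. If foil responds, ascorbate should give more product at matched times, and she should keep milling while that amount grows.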